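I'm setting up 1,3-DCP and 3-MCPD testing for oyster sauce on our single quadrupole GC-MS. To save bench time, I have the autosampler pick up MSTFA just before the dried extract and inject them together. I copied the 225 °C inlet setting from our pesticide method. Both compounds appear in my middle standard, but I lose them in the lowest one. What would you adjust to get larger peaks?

Turn the inlet down to about 100 °C, with 60 seconds splitless. Your reaction happens in the liner, and at 225 °C the MSTFA, which boils near 130 °C, probably departs too early. Even after cooling, expect less than half the signal of a fully derivatized standard. If you can program the inlet, go from 60 to 250 °C at 2 °C/s, with 120 seconds splitless, to get about half or more. Not every laboratory sees this benefit, so compare raw areas and scatter at 70, 100, 130 and 225 °C.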